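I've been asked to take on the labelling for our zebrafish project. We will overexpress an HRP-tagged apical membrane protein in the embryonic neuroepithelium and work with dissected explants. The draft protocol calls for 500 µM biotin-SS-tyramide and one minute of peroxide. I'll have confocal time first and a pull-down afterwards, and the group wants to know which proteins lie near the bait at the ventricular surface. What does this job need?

My first task is to find out whether the biotin ends up at the ventricular surface at all. In Drosophila follicle cells, this recipe mostly labels basement membrane, micrometres from an overexpressed apical HRP bait. I can't assume that carries over to fish, but my tissue has a basal matrix too, so I should check for it. The beads will collect biotinylated proteins wherever they came from.

In dissected fly egg chambers, dropping to 10 µM or stopping at 15 seconds restores apical labelling, while 50 µM is still too high. Those are my starting points, and they tell me to span a wide range.

I'll split the explants four ways. Three groups get 500, 50 or 10 µM with a one-minute reaction, and the fourth gets 500 µM with a 15-second reaction. I'll borrow the 30-minute substrate incubation and 1 mM hydrogen peroxide, and have the quench ready beforehand.

I also need explants without HRP and explants without substrate. Any signal there is background that I must fix first. Darkness there says nothing about how far the true label lies from the bait.

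Next I'll co-stain bait and biotin and image from the ventricle right through the basal surface, keeping the brightest structure within the detector's range. I want most of the biotin on the bait, and I won't settle for a thin apical trace. If no group manages that, I'll reduce dose or time further, or look for enzyme outside the apical domain.

I mustn't read a mechanism into an improvement. Both wandering radicals and stray HRP near the matrix would fit, and the choice between them is unresolved in the fly. Nor will good images promise a good yield or a more specific protein list.

If the draft conditions already put biotin at the bait and little elsewhere, I'll keep them. Otherwise, I'll take a milder condition that does into the pull-down.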